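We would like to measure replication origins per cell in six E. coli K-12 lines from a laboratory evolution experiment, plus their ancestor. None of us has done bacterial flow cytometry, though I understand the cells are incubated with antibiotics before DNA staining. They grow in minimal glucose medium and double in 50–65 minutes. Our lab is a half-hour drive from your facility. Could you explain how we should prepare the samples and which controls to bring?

Bring ethanol-fixed cells after a rifampicin/cephalexin runout, which blocks initiation and division so that finished chromosomes report origin number.

1. Grow three cultures per strain exponentially for ten generations, reaching OD600 0.15.
2. Fix an untreated aliquot as in step 4.
3. Add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together. Shake for four hours at growth temperature.
4. Pellet 1 ml, resuspend in 100 µl TE buffer, and add 1 ml cold 77% ethanol while vortexing.
5. Refrigerate (samples keep for weeks) and bring on ice for staining.

For controls, bring the untreated aliquots, the ancestor from every batch, and an acetate-grown ancestor runout to locate one and two chromosomes.

Pilot each line at four and six hours first, and tell us about any rpoB mutations, which can confer rifampicin resistance. Substituting chloramphenicol (200 µg/ml) for resistant lines can inflate counts by letting initiation continue longer. This may not hold everywhere, so check by running the ancestor with each drug.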